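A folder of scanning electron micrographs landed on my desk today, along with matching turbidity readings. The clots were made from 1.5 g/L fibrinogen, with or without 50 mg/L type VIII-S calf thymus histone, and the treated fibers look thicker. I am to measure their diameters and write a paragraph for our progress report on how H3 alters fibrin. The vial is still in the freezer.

I can't attribute this to H3. Core histones co-purify, and VIII-S is probably mostly H4 and H2 variants, with little H3. I will write "50 mg/L mixed core histones" and add the lot number. Evidence on its composition is limited, so I will check our vial by tryptic LC-MS/MS, backed by a gel or immunoblot with purified standards because H3 peptides can be undercounted. Thick fibers won't identify the contents, since this fraction can also thin them. Any claim about H3 needs new clots made with recombinant or individually purified H3.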